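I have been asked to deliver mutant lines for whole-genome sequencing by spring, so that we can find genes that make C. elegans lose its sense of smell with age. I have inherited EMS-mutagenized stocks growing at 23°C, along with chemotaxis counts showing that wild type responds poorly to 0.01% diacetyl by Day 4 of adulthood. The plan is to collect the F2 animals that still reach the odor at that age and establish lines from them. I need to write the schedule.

I can only sequence a line if its founder breeds, and by Day 4 a hermaphrodite has used up most of her sperm. Young males are the obvious answer, but mating alone can leave me short of offspring. A one-day pulse of FUdR at the onset of adulthood, followed by withdrawal, can increase the yield from that late mating. My instinct would be to keep a drug that stops eggs hatching away from breeding stock, and here that instinct could cost me lines.

Counting from egg preparation, my schedule is as follows.

1. I will bleach gravid F1 adults and grow the F2 on seeded, drug-free NGM.
2. At 48 hours, I will start 25 µM FUdR.
3. At 72 hours, on Day 1, I will wash the worms onto seeded, drug-free plates. They must not stay on the drug.
4. At 144 hours, I will run a 30-minute diacetyl assay without sodium azide.
5. I will pool the responders and mate them with unmutagenized Day 1 males.
6. I will repeat the pulse and selection on their F2, where recessive alleles can be homozygous again.
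7. When the population clearly beats age-matched wild type, I will isolate 8 to 16 animals and retest their lines on Days 4 and 5.

Support for the pulse is thin and its mechanism is unknown, so a pilot comes first. I will compare pulsed and untreated Day 4 wild type, each with and without males. Viable offspring per hermaphrodite and the fraction producing any will tell me how many responders to collect.

Before paying for sequencing, I will test young adults at an odor concentration giving a half-maximal response, to exclude lines that simply smell better at every age. I will also measure lifespan and self-reproductive span to exclude generally delayed aging.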